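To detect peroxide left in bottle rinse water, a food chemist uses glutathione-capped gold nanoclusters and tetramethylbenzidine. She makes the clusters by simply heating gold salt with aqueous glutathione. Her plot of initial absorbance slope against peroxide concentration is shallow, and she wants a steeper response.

At low peroxide levels, the blank-corrected slope is approximately k × [gold] × [peroxide]. At fixed gold, calibration steepness therefore follows the catalytic activity k. Growth pH strongly controls activity: her mixture starts near pH 2, and growth at pH 10 gives similarly sized clusters that work about thirty times faster.

She should therefore add seven NaOH equivalents per gold, verify pH 10, and only then heat, keeping the readout near pH 3. That gain is uncertain at trace peroxide levels, so she should calibrate both preparations with equal gold.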